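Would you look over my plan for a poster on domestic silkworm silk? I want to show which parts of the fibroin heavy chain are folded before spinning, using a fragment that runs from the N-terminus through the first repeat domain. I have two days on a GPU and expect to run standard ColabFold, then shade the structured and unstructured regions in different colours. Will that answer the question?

Build the alignment with Jackhmmer instead. On this fragment, standard MMseqs2 leaves the repeats almost unaligned, so AlphaFold2 draws coil that you could mistake for disorder. Search UniRef90, small BFD and MGnify with the repeats unmasked, merge the hits, and filter to at least 50% query coverage and 20% identity. Expect hundreds of times more sequences and a consistent β-solenoid at about 50 pLDDT. A deeper alignment does not make that fold correct, so shade the repeats as a low-confidence, alignment-dependent candidate that needs experimental testing.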